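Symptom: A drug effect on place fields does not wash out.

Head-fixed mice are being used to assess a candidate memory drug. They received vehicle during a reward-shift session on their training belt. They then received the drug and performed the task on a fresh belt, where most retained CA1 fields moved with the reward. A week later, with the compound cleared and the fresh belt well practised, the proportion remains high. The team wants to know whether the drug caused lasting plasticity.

Possible cause: Treatment coincided with entry into a second environment. Even without a drug, CA1 can favor goal coding there and retain that preference after matched training. Waiting for the belt to become familiar therefore does not make it equivalent to the first.

Check: Run drug and vehicle cohorts through identical histories, counterbalancing the belts. Measure the first-belt baseline before introducing the second. Test the second on entry and once its lap count equals the first's. Keep additional controls on the first belt to track time and repeated reward shifts.

At every test, image about 100 laps, move the reward half a belt, and image 100 more. Report, per mouse, the shares of retained fields that stay, follow or do neither.

Interpretation: A similar lasting rise in vehicle mice that changed belts points to history. Credit the drug only with the excess over vehicle at the same stage. Simply returning treated mice to their original belt may not restore baseline.

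Limits: Support for this bias is slim, and results vary across labs for unknown reasons. Your vehicle cohort will show whether it occurs locally.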